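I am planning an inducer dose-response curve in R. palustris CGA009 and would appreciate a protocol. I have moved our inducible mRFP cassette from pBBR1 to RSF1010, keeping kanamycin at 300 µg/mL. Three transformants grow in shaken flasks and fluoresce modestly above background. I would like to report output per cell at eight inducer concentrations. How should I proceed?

First make a gentamicin version and select it at 300 µg/mL. The two markers perform alike for mRFP on pBBR1, but on RSF1010 kanamycin can leave most cells apparently without plasmid and the signal severalfold lower. Your curve could then reflect plasmid carriage as much as induction.

1. Expose wild type to each drug in your flask conditions and record when growth stops. Plate without antibiotic and watch for ten days. You want prompt arrest with no recovery.
2. Extract total DNA from both RSF1010 versions at mid-exponential phase. Quantify the marker and dxs by qPCR, with standard curves at 90–110% efficiency. Divide marker copies by dxs copies and reject a version that falls below one.
3. Count dark cells in induced cultures by flow cytometry, comparing independent transformants.
4. Reverse the marker cassette or place a terminator between it and the reporter, so read-through does not inflate your baseline. Confirm copy number in that final construct before running the curve.

Do not simply add more kanamycin, which slows growth without a demonstrated benefit.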